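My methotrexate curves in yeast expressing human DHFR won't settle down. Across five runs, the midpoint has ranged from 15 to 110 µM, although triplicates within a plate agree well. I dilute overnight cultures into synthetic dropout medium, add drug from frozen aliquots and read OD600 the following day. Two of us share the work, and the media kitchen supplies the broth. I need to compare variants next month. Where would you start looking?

I would start with the inoculum and reading time. Tight triplicates point to differences between runs, and midpoints drift upward when controls saturate while inhibited cultures catch up.

- Start log-phase cells at an OD600 of 0.01 and compare growth rates, or read at a fixed control density before saturation.
- Reserve one batch of buffered medium, since pH affects uptake and adenine and methionine affect folate demand.
- Check that thawed methotrexate is fully dissolved, verify its concentration by absorbance, and use dark, single-use aliquots.

Sort the five runs by operator and batch, then have both people test two broth batches on one day with a shared culture and stock, reading repeatedly. Next month, put wild-type DHFR on every plate and report each variant's midpoint relative to it across three independent days.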